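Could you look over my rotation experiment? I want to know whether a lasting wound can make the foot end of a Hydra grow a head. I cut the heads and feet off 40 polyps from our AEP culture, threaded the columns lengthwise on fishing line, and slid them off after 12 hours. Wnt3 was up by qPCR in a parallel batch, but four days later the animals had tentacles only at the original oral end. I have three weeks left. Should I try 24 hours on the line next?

Switch to Basel polyps before changing the timing, or use 105 if that is easier to get. Both make ectopic heads after prolonged injury, whereas AEP can give essentially none. All three raise Wnt expression, so your qPCR shows only that the tissue registered a wound.

You also need another cut. The regenerating oral end suppresses the aboral one, probably because it regains its inhibitory ability first. Even Basel would give few or no aboral heads with your present procedure.

Remove head and foot, thread lengthwise immediately, and wait 12 hours. Withdraw the line, cut off the oral half, and keep the aboral piece. Count ectopic tentacles per animal four days after injury.

Alongside, pierce Basel crosswise for 12 hours, using animals without head and foot as the positive control and intact animals as the negative. Add an immediate-withdrawal group to test whether wound duration matters.

The strain evidence is limited and concerns crosswise wounds, so include some AEP in your first lengthwise pilot. Use that pilot's frequencies to size the main run.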